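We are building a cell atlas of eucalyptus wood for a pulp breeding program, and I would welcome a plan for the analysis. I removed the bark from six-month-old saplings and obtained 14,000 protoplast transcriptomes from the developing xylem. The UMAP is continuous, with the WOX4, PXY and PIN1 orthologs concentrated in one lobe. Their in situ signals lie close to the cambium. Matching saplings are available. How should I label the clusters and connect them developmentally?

Leave that lobe unnamed for now. Debarking takes away most initials, and in poplar, rays also express those genes. Starting there could run the ray lineage backward. Your in situs cannot exclude this, because rays traverse young xylem.

1. Build laser-microdissected references from the matching internode. Cut fibers from transverse sections and visibly pitted vessels from tangential sections. Collect rays only from the middle of tangential sections, since oblique rays near the edges overlap fibers. Aim for three replicates per type, each about 1.6 square millimeters of 16-micrometer cryosections. Allow roughly six times longer for rays.

2. Correlate each cluster with each reference across the transcriptome. Separately, count genes upregulated in both, using adjusted P below 0.05 and at least twofold enrichment. Accept identities supported by both measures. This step matters most, because it fixes the endpoints.

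3. Look for photosynthesis genes in rays, expansins in vessels, and strong secondary-wall and monolignol expression in fibers. Moderate monolignol expression is compatible with rays.

4. Inspect ANT and PEAR1. Their near absence suggests that initials and phloem came off with the bark.

5. Trace each endpoint's upregulated genes back through the remaining clusters, seeking separate ray and fusiform origins. Their intermediates are similar enough to merge on a UMAP. Meristem gene sets should peak at the origins, and wall gene sets should increase toward vessels and fibers. Compare that order with expression in serial tangential sections. Treat HD-ZIP III only as support, since it does not mark early cells in every species.

If references prove impossible, test the lobe for photosynthesis genes and see whether its probes follow rays in tangential sections. If so, call it putative ray parenchyma and point development toward it. If the evidence is unclear, omit the label and arrows.

This approach comes from poplar, other labs' results are mixed, and nobody knows how often the reversal occurs, so let these checks decide for eucalyptus. Early identities and paths remain provisional without lineage tracing.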